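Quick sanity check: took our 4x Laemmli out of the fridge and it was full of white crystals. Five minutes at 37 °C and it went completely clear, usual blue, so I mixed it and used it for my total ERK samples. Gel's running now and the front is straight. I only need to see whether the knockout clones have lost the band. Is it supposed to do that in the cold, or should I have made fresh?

Yes, that's normal, and you didn't need to make fresh. The crystals were SDS, which comes out of solution in the cold, especially at the concentration in 4x buffer. Warming until clear and mixing is the standard fix, so carry on with your ERK blot.

Keep the buffer at room temperature from now on and add reductant to a small portion on the day. If it already contains DTT or mercaptoethanol, freeze aliquots at −20 °C and warm them the same way.

When you score the clones, remember that most total ERK antibodies see both ERK1 at 44 kDa and ERK2 at 42 kDa. A single knockout loses only one band, so run the gel far enough to separate the doublet and compare with the parental line.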